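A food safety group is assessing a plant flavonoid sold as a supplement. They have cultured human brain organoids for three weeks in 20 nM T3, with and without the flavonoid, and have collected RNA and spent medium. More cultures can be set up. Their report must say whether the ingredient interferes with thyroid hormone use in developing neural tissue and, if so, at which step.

Base the report on T3 lost from the medium and on its breakdown products. This follows from the hormone's route: T3 enters cells, where deiodinases convert it to 3,3′-T2 and then 3′-T1.

Let B be the T3 left in organoid-free wells 72 hours after a complete change, and C the T3 left with organoids. The tissue accounts for B − C, so fractional depletion is 1 − C/B. Hindering entry or breakdown raises C and lowers depletion. Losing tissue does too, so check size and apoptosis.

Restricted entry supplies less substrate but leaves conversion intact, so T2 / (T2 + T1), measured by LC-MS/MS, should stay near the T3-only value. Inhibited deiodination also slows the second conversion, driving that share towards one.

Expression cannot be derived so simply. Chronic inhibition of either step can raise T3-responsive RNA above T3 alone, for unknown reasons, so an absence of suppression cannot clear the flavonoid.

Each signature rests on one compound. Verify them alongside the flavonoid using T3 with 100 µM silychristin for transport and 30 µM iopanoic acid for deiodination.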